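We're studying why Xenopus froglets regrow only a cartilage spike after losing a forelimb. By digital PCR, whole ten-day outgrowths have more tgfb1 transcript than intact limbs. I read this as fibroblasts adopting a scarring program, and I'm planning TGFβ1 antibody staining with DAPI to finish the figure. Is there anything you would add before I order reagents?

Yes, add blood. Frog erythrocytes are nucleated, and their counterparts in adult newts express TGFβ1 and build up in blastema vessels. An outgrowth holding more of them could give your result with unchanged fibroblasts. That precedent is limited to one newt species and other labs' findings vary, so verify it in your froglets.

Run your assay on whole blood, outgrowth and intact limb. Should blood be positive, purify erythrocytes by a procedure adjusted to frog cell size, confirm microscopically that leukocytes are gone, and measure again. Include no-reverse-transcriptase controls, because these cells contain DNA.

The most important change is to order an in situ probe. Your antibody detects a protein that can travel, while DAPI labels erythrocytes and fibroblasts alike. On ten-day sections, identify red cells and vessel walls, control for autofluorescence, and determine whether the transcript lies within vessels.

Hold off on the scarring claim until then. The legend can say that tgfb1 is enriched in whole outgrowths and may derive from resident cells, accumulated erythrocytes or both.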